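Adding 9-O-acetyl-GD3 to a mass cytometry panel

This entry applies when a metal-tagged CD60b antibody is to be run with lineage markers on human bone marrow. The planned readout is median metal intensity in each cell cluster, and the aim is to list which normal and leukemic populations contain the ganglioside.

1. Reserve cells for lipid extraction from every population you intend to list. The instrument counts antibody tags without identifying what was bound. CD60b antibodies detect many proteins on blots of pre-B leukemia cells, including a band near 100 kDa containing nucleolin. Proteins may thus add to cell signals, and other marrow populations warrant checking.

2. Sort the reserved cells and extract them without alkali, because alkali removes O-acetyl groups. Try thin-layer immuno-overlay or lipid mass spectrometry first. Finding the ganglioside shows its presence, although its share of the metal signal remains unknown.

3. Check your clone on lysate strips pretreated with active or inactive 9-O-acetylesterase. Include an isotype control for background and a 9-O-acetyl sialic acid probe to show that digestion worked. Loss of a band only with active enzyme identifies an O-acetylated protein that could contribute. A blank blot makes such a contribution less likely.

4. Label the channel "CD60b antibody reactivity" in every plot, since that is what it measures. List a population as containing the ganglioside only after confirmation in its extract.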